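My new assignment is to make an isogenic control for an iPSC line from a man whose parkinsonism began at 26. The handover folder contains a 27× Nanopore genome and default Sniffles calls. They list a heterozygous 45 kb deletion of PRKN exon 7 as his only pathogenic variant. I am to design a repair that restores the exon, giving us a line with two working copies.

Very early onset with only one hit in a recessive gene makes me wonder about his other allele. Sniffles can call this deletion yet filter out a larger one opposite, which my repair would leave behind. His genotype stays undetermined until I've plotted copy number, 2 × local depth / diploid baseline, across PRKN and a few megabases either side. I'll also rerun with `--long-del-coverage 1.5`, checking new deletions against depth and junction reads. Large gains I'll read from depth, as tuning and realignment may never recover them. Then I can design the repair.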